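Dear student,

Measurements that share a blind spot will agree most reassuringly about whatever lies inside it.

Microbiologists judge a yeast's response to a killer strain by cleared zones, a death stain and colony counts. All three register only death or inhibition. A yeast that survives but grows into elongated cells is therefore scored as unresponsive three times over.

Biochemists may trust a band on a protein blot because several suppliers' antibodies find it. Yet it can be the wrong protein, probably because those antibodies recognise overlapping regions and make the same mistake. In each field, several votes amount to one.

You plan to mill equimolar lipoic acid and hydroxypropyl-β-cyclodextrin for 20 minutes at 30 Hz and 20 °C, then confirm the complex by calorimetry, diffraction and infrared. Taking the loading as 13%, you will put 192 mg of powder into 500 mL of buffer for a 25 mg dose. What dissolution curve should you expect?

Your instruments resemble those antibodies, since they can give the same signs for degraded drug as for complexed drug. And like the yeast scores, they leave something unasked, namely how much intact compound remains. Expect a plateau well short of 100%, perhaps near 60%, which you could mistake for poor release.

Brief, thermostated milling can cost about 40% of this drug, probably through local heat and shear. That figure rests on thin evidence, so measure your own batch by HPLC, with an unmilled mixture as the extraction control. Divide 25 mg by the measured loading. At 60% recovery you would need about 320 mg, though such a loss should prompt you to try freeze-drying. Afterwards, check that dissolved and undissolved drug add up to the assayed dose.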